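A test set just strongly enough for a responsive target can make a less responsive one look wholly inactive.

In sparse labelling of mouse neurons, a dilute driver vector turns on a fluorescent reporter. The hippocampal dilution leaves cerebellar Purkinje cells dark, probably because they need more driver to get started. A much richer mixture labels them.

In isolated rat lymph vessels, gentle pressure gradients suppress contractions in short segments but rarely in long, healthy ones, probably through insufficient shear. In neither case would repeating the same test uncover the hidden capacity.

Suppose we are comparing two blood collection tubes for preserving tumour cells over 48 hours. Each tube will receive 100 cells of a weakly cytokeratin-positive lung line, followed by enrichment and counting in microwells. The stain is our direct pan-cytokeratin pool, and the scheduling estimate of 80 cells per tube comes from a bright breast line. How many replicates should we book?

The estimate carries a strong target's performance over to a weak one, where most responses may never cross the threshold. The stain is our dilute driver or gentle gradient, and the lung cells are the targets it fails to reveal. Expect nearer ten cells per tube than 80. Counting noise alone would then be about 30%, enough to obscure a useful difference between tubes.

Broad isoform coverage cannot guarantee that these cells are bright enough, so change the stain before fixing the replicate number.

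1. Apply unlabelled mouse IgG1 cytokeratin primaries at 5 µg/mL for 30 minutes, then wash three times.
2. Add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes, with DAPI and IgG2a CD45-PE. Never substitute an IgG1 CD45 clone.
3. Set thresholds with the lung line, unspiked blood and a no-primary control.
4. Pilot both tubes, allowing for recovery of about half to three quarters at best, and calculate replicates from the variation observed.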